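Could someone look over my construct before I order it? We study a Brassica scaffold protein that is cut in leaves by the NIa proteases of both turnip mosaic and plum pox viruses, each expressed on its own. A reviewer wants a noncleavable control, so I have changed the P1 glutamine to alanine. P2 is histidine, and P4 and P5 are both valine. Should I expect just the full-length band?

**Best answer:** I would expect fragments too, though perhaps with more intact protein than before. The trouble is your P5 valine. These enzymes like valine at P4 and something small at P1′, and they sometimes accept a P1 other than glutamine. Your alanine completes that pattern for a cut after the histidine. Products shifted by one residue would look just like the originals on a gel.

Lay out the mutant from P8 to P3′ and try cuts up to two residues either side of the original. Treat any with valine at P4 and alanine, glycine, serine or threonine at P1′ as suspect. Your upstream register qualifies, so also order a version with alanine at both P2 and P1, repeating the check on it.

Compare both mutants with wild type, using tags at both ends and inactive protease controls, and look for the loss of fragments. This advice rests on one protein and an inferred cut position. The double change has support only against turnip mosaic protease, so test plum pox separately.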